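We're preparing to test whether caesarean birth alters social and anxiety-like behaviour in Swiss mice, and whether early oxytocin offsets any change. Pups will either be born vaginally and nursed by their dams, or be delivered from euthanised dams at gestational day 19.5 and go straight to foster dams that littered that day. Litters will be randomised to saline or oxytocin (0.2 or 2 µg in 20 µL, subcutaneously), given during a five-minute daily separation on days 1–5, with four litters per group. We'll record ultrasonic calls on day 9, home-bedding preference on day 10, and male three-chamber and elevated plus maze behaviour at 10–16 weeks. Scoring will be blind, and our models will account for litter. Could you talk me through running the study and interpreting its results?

Each behavioural score carries a pup's history from delivery through nursing, dosing and testing. At delivery, prematurity or hypoxia could impair pups or remove the weakest from the sample. Day 19.5 is around term for Swiss mice, so accurately timed matings, rapid extraction and immediate warming should keep this small. Birth weights and survival will show whether they did.

Next, only caesarean pups change mothers, so fostering cannot be separated statistically from delivery. For poor care to explain deficits lasting into adulthood, however, foster dams would need to treat litters consistently differently. Swiss dams generally accept newborns readily, and these receive them immediately, at the matching stage of lactation. Substantial neglect is unlikely, although subtler fostering effects remain possible. Equalise litter sizes and record milk spots, retrieval and weight gain. Fostering does not confound the oxytocin comparison among caesarean litters, since all share it, just as saline pups share the injections and brief separations.

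Finally, reduced movement could masquerade as altered preference or anxiety. This would require an evident motor or developmental difference, which weights, distance travelled and arm entries should reveal. Record calls at a constant temperature, use the rearing dam's bedding on day 10, and keep the adult test order fixed.

The study can proceed with six groups and 24 litters. Compare the saline groups for the caesarean effect, then test the birth-by-treatment interaction. A deficit that narrows with oxytocin supports an offsetting effect, whereas equal shifts in both birth groups indicate a general drug effect. Four litters per group will leave small effects unresolved, and adult conclusions apply to males. Report differences as effects of the caesarean procedure, including fostering, with poor foster care an unlikely main cause. A stronger claim about delivery alone would need a fostered, vaginally born group.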